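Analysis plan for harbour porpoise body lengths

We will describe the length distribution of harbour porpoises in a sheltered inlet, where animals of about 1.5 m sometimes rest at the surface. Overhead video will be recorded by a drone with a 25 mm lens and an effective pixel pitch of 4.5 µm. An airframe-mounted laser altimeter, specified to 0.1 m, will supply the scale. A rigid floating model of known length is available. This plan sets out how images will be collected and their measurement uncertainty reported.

Any percentage error in recorded height becomes the same percentage error in length, because length equals pixel count × pixel pitch × height / focal length. Over water, tilt and faulty returns can raise effective height error to several times the specification. Flying low for detail magnifies its effect, so we will choose height from measured scatter.

Calibration will use repeated, separate hovers over the model at 16, 25, 35, 45 and 50 m, subject to our permit. We will calibrate the lens, correct laser ranges for tilt and smooth spurious readings. Repeated marking of the same frames will give the marking error k in pixels.

At each height H, we will report mean relative error as bias and its standard deviation as CV. We will then fit CV² = (s/H)² + (kpH/(fL))² + c², with pixel pitch p, focal length f and length L in metres. Both effective height error s and height-independent variation c will be estimated from these flights.

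Survey height will be close to √(Lfs/(kp)), restricted to the tested and permitted range. For planning, s = 0.35 m and k = 2 give 38 m, somewhat below the height suited to larger dolphins. Using the specification would give just 20 m. If c is small, the formula predicts about 40% less scatter at 38 m than at 16 m. We expect little difference in bias.

The planning value of s is inferred from sparse dolphin evidence and may not transfer. Fresh flights will therefore check bias and spread at the selected height, and confirm that the snout and fluke notch are visible on live porpoises.

The primary analysis will include only straight animals. Surfacing animals will be analysed separately, since arching and indistinct landmarks may erase the benefit of height. Their blowhole-to-dorsal-fin distances will be converted to total length only if a regression appropriate to this population is available.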